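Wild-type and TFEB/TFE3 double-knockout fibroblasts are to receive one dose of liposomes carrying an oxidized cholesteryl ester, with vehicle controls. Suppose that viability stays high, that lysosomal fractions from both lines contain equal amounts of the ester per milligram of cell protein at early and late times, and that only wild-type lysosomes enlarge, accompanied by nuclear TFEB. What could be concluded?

A deletion is being used to explain one step in a chain, and it could also disable other steps that rely on the same proteins. Truncating the DNA-methylating enzyme DNMT1, for example, probably also weakens its recruitment of gene repressors, so drug responses can be wrongly credited to demethylation.

With these knockouts the concern is delivery. Even when fed, they can accumulate less dextran and no detectable extra cholesterol from liposomes, which can pass for protection. Findings vary between laboratories, so one checks uptake and adjusts exposure if loads differ.

That explanation requires the knockout to hold less cargo, and here its lysosomes contain just as much throughout. The equal-dose comparison therefore stands. Conclude that the result supports a role for the factors in enlargement after the lipid has arrived.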